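How can a growth inhibitor appear to stimulate growth? Hormone-deprived prostate cancer monolayers given anti-androgens can turn more of the viability dye resazurin fluorescent without becoming more numerous. Each cell apparently converts more dye, for reasons still unsettled. Whenever cells perform part of an assay, a drug can change their performance. Keep that in mind for your project.

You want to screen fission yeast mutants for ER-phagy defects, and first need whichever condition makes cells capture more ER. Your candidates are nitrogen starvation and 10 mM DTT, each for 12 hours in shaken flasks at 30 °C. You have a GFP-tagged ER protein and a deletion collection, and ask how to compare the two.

The tempting assay, a blot for released GFP, hands one step to the cells: their vacuolar proteases generate the band, much as the cancer cells convert the dye. Your error would probably run downward, though. DTT inhibits those proteases in budding yeast, and limited evidence suggests that cleavage underrates it in fission yeast, enough to make you discard the stronger inducer.

So choose a measure that needs no digestion. Take *fsc1Δ*, which accumulates unfused autophagosomes, and prepare untreated, starved and DTT-treated cells for thin-section electron microscopy. Examine more than 50 cells each, selected by one rule. Count only autophagosomes with a membrane ring inside, since totals include bulk autophagy, and compare those counts per cell.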